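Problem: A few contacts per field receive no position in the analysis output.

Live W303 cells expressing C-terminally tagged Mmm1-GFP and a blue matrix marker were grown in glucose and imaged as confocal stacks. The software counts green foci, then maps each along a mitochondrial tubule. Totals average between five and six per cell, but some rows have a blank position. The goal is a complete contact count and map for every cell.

Likely cause: Tagged Mmm1 can accumulate on ER away from mitochondria, without its ERMES partners, leaving the software no tubule to assign. Expect this in about a quarter of cells, even with normal totals.

Remedy: Inspect the unassigned foci slice by slice. Exclude those with no adjoining matrix signal, however bright, and report the proportions of foci dropped and cells involved. Do not widen the search radius until everything maps. Calibrate it on foci that also contain a second subunit. For future maps, image tagged Mdm12 or Mdm34 with the matrix marker.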